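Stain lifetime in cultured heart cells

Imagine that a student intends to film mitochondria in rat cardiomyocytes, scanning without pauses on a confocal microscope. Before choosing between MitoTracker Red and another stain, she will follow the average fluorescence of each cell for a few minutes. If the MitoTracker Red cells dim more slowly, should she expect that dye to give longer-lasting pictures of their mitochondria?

She should measure mean intensity inside the mitochondria in each frame and set it beside the cell average before drawing that conclusion. In U-2 OS cells under continuous structured illumination, 0.5 μM MitoTracker Red appears in the endoplasmic reticulum (ER) within tens of frames. The cell average includes this fluorescence and can suggest an advantage that the mitochondria do not share. With heart cells and a confocal microscope, this is a risk to test before the main comparison.

The test takes one movie at her intended settings. A per-frame automatic threshold is the first thing to try for outlining mitochondria, provided inspection shows that faint ones are captured and bright ER is not. She should graph the raw intensities of the entire cell, the mitochondria and the remaining area, then move to an unilluminated part of the dish and compare it with her opening frame.

If fluorescence outside mitochondria has increased only in the scanned area, light is responsible. If it has increased in both areas, she should suspect elapsed time or loading. If it has grown only in proportion to the mitochondria, it may be old signal, or bleaching may be disguising new leakage.

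For each stain she should then record how many frames pass before a fifth of the mitochondrial intensity is gone, and how much remains at the finish, since stains that start alike can end differently. These figures describe usable signal, with bleaching, leakage and swelling folded together.

Two further scores are kept apart. One is off-target signal, located by line profiles against an ER marker. The other is swelling, which needs no visible leakage and is reported as frames until mitochondrial full width at half maximum reaches 125% of baseline.

With matching curves and little outside fluorescence, she can keep her original ranking. With diverging curves, she should pick the stain whose mitochondrial signal lasts longer.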